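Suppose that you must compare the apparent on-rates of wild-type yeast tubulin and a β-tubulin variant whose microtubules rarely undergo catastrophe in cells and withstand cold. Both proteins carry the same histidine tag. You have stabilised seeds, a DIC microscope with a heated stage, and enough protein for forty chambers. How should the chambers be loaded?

The tag is shared, so it is an unlikely source of any difference. More consequential is that one sample shows signs of unusually favourable assembly. Any seeded measurement depends on subunits joining existing ends while otherwise staying dissolved, and subunits that associate more readily may stop doing the latter at a lower concentration.

Loading both tubulins alike could therefore spend forty chambers making a measurable variant look unmeasurable. Its useful range may lie wholly beneath that of wild type.

Begin with wild type at 0.5, 0.7 and 0.9 µM, and take the pure variant through those values and onward to 0.3, 0.2 and 0.1 µM. Fit several usable concentrations for each protein to v = kC − b. Where the ranges are separate, compare the slopes, k, which reflect apparent on-rates.

Only if no concentration works should you try blending, with 0.25, 0.35 and 0.45 µM of each protein against wild type at equal totals. Confirm that 0.45 µM wild type alone fails to grow, and assign the resulting kinetics to the mixture.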